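Anyone getting poor expression from a plasmid would naturally assume that the cells need more DNA. In primary blood vessel cells, extra DNA helps only erratically. The cells probably recognise it as foreign and mount a defence that silences the introduced gene, so delivery itself works against the result.

Biologists who stall ribosomes with drugs, hoping to hold their partner proteins in place, meet a similar surprise. A long, heavy dose can reduce the association they wanted to see, probably because the cell reacts by halting new rounds of protein synthesis. In both cases, a preparatory step is also a stimulus.

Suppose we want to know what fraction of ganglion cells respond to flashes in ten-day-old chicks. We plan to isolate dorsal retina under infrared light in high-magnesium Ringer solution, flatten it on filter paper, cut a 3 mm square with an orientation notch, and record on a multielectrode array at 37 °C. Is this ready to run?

Here too, something is done to living cells just before their ordinary behaviour is measured, and their reaction could pass for their nature. The blade stands where the DNA and the drug stood. Bird retina can answer a small injury with spreading depression, a wave of depolarisation that travels a few millimetres a minute and suppresses light responses. The whole piece could be affected, and the responsive fraction would read low.

No analogy could tell us which cuts matter. Practical experience points to corners, even in high magnesium, although the benefit of removing them has not been measured. So the notched square should go. Choose an area that never folded during flattening, cut a piece 2–3 mm across, and round every corner before transfer. Record orientation in a sketch, and settle for a smaller piece whenever a larger one would include a fold.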